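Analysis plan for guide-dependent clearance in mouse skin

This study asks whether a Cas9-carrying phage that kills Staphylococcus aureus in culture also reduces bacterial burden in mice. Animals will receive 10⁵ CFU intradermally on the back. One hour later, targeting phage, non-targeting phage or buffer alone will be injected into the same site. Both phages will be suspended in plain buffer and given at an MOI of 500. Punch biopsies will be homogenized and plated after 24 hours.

Plain buffer is a suitable vehicle for this design. It becomes a concern when a small dose sits on the skin surface, where it dries within about 15 minutes and probably prevents bacteria from expressing the delivered Cas9. Here, both bacteria and phage are placed within the dermis, which remains moist throughout the hours needed for killing. No hydrogel or cover is required, and the standard comparison applies.

Each phage-treated site will receive 500 × 10⁵, or 5 × 10⁷, particles. We will convert plate counts to CFU per biopsy and take log₁₀ values, treating the mouse as the experimental unit. Biopsies yielding no colonies will be assigned the detection limit, and their number will be reported.

The primary estimate will be the non-targeting group's mean minus the targeting group's mean, with a 95% Welch confidence interval. Comparing buffer alone with non-targeting phage will describe any effect independent of the guide. A primary estimate near zero with a narrow interval will be read as little guide-dependent killing at this dose and time.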